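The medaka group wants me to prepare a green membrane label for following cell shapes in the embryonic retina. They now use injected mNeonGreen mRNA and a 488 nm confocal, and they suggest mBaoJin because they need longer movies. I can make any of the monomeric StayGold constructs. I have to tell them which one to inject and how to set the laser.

Slower fading does not guarantee enough signal. In day-old zebrafish membranes, mBaoJin is dimmer than mNeonGreen, StayGold-E138D gives about half, and mStayGold keeps level, though all bleach more slowly at equal power. Medaka could differ. I will therefore co-inject identically tagged and optimised constructs with membrane mScarlet3, image at fixed settings, and compare each embryo's background-subtracted green-to-red ratio with the mNeonGreen value. A low ratio means switching variant, or trying more power while checking fading and health. I will recommend mStayGold at their present power if it matches.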